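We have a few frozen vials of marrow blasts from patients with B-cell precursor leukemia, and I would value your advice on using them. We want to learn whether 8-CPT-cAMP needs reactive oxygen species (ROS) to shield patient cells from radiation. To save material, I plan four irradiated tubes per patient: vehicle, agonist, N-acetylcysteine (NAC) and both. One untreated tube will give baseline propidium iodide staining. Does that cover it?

Reserve cells from every patient for unirradiated copies of all four tubes, above all the one with both compounds, and swap NAC for ascorbate. NAC with 8-CPT-cAMP can trigger extensive apoptosis in primary blasts even when neither harms them separately. Your layout would record those deaths as evidence that protection needs ROS. Ascorbate scavenges without that killing in leukemia lines, but confirm this in each sample.

Give 100 μM ascorbate for one hour, follow with 100 μM agonist, and wait 45 minutes before irradiating. Take an aliquot two hours afterward for CellROX Green, since ascorbate's activity against peroxide does not guarantee that it removes the ROS you induce.

Score viability at 24 hours. Where the unirradiated mixture is clearly worse than either ingredient, you need a different scavenger, as no background correction will help. For the rest, compute 1 − (irradiated viability / matched unirradiated viability). If the agonist lowers this just as much when ROS are suppressed, dependence is unlikely. If its effect shrinks, spend a remaining vial confirming that with another compatible scavenger.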